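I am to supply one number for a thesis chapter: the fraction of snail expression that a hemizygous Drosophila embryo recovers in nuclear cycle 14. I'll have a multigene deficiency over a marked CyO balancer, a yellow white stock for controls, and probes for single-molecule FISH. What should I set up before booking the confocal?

One cross would hide a big dependence. R, the one-copy mean over the control mean, runs roughly 0.25 higher from deficiency mothers, adding about fifty percentage points to recovery, 2R − 1. Maternal genotype is my chief suspect, with deleted oogenesis genes, CyO and stock background as competing sources.

I'll cross the deficiency to yellow white in both directions and stain stage-matched embryos alongside the controls. If the ratios split, both go in the chapter, and the one from yellow white mothers becomes my interim estimate, pending a precise deletion.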